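Can a test produce the thing it finds? A bulky label used to detect extra sulfur on proteins can turn linked pairs into labeled single subunits, probably by cutting a delicate sulfur bridge. The gel then displays a form that may have been absent beforehand.

Likewise, PCR of long and short splice variants lets unequal strands pair up. These looped hybrids travel slowly through a gel and masquerade as further variants. By different routes, both methods create misleading species.

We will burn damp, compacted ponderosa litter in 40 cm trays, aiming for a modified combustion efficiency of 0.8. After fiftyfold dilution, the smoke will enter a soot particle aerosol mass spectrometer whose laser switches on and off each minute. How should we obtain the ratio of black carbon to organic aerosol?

This measurement also acts on its sample before reading it, allowing products to pose as ingredients.

- Labeling and cycling match laser heating.
- Bridges and strands match the plentiful smoke organics.
- Misleading bands match carbon clusters, probably from charring, that can raise the ratio tenfold.

A biochemist can omit the label to see the original protein, but switching off the laser hides real soot too.

Instead, select the ions. Count only C₁⁺–C₄⁺, because C₅⁺ and larger clusters can contribute about 90% of the signal. Divide their four-ion total, in nitrate-equivalent mass, by collection efficiency and by a relative ionization efficiency based on C₁⁺–C₄⁺. Then divide by organic aerosol from the same laser-on minutes.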